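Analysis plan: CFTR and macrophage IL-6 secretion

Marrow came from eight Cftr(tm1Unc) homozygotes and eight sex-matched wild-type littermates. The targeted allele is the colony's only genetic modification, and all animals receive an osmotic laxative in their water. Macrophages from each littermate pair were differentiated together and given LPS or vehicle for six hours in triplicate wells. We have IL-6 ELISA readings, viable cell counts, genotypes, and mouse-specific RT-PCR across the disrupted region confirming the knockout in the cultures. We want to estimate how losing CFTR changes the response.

Suitability of the model. A Cftr knockout comparison can mislead when the donors are gut-corrected with FABP-hCFTR. Their macrophages express the human transgene despite its intestinal promoter, and mouse-specific RT-PCR misses it. This colony carries only the targeted allele and is protected from obstruction by laxative, so it has no source of human CFTR. The existing checks are adequate, and both genotypes received the same water. We will use the standard comparison.

1. Fit each plate's standards with a four-parameter logistic curve, interpolate the samples, and multiply by their dilution factors. Reassay stimulated samples that fall outside the quantifiable range at a suitable dilution.

2. Review viability and agreement among replicate wells with genotypes masked. Record any technical exclusions before unmasking.

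3. Normalize IL-6 to viable cell number and average the triplicates, giving one value per mouse per condition. Wells from one donor are not independent animals.

4. Use the vehicle wells to confirm that LPS induced secretion, and report baseline values separately. The primary outcome is IL-6 after LPS.

5. For each littermate pair, calculate d = ln(knockout value) − ln(wild-type value). Pairing accounts for shared litter and culture batch. Plot the differences to check for extreme values, then run a two-sided paired t-test on the logged values.

6. Report the knockout to wild-type ratio as exp(mean d). Its 95% confidence interval is exp(mean d ± 2.365 × s/√8), where s is the standard deviation of the eight differences.

An interval wholly above one supports greater IL-6 secretion by CFTR-deficient macrophages. A narrow interval around one argues against a large effect at this dose and time, while a wide interval spanning one leaves the question open. In each case, the result can be reported as a comparison of macrophages with and without functional CFTR.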